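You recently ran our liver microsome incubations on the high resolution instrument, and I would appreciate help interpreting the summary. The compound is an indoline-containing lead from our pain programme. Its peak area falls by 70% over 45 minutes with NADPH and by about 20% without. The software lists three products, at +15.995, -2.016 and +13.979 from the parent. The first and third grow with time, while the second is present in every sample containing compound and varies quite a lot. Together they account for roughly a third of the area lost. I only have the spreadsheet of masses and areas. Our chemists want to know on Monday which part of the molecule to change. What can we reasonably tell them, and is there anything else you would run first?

Tell them that turnover is mainly NADPH dependent, with an overall half-life of about 26 minutes assuming first-order loss. The indoline is the leading suspect, but these masses cannot locate the site to change.

The +15.995 product is a hydroxylation or heteroatom oxidation. The +13.979 product has gained oxygen and lost two hydrogens, which fits a lactam, ketone or hydroxylated indole.

The -2.016 product is probably the indole. P450s do aromatise indolines, but an erratic signal in every sample suggests oxidation in the electrospray source, oxidation during handling or a stock impurity. Any of these could hide real metabolism, and all give the same exact mass.

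Before Monday, I would do the following:

1. Get retention times from the existing raw files. If -2.016 coelutes exactly with the parent, it is almost certainly formed in the source. In that case, remove it from the product total and check its ratio to the parent ion. If its share is large and variable, recheck the half-life using both areas summed. Real indole usually elutes later, and counts as a metabolite if it increases over the controls. Check +13.979 against +15.995 likewise, since they may be one metabolite.
2. Inject fresh compound alongside the old stock and a time-zero sample to distinguish an impurity from oxidation during handling. Run the indole too if the chemists have it.
3. Run MS/MS on the parent and products in the retained samples. The fragments carrying the extra oxygen show which region to change.
4. Search the data for dealkylation, hydrolysis and double oxidation products. Compare UV traces if available, because an indole may ionise much more weakly, so your one third is not a mass balance.

Next, repeat the incubation with glutathione at 5 mM to trap reactive products. Include buffer-only and heat-inactivated controls, which will show whether the 20% loss without NADPH is enzymatic or reflects instability or adsorption.

If the chemists must start on Monday, gem-dimethyl substitution on the saturated ring would block aromatisation, while fluorinating the aromatic ring would test hydroxylation there. I would present these as exploratory compounds and hold any larger effort for the MS/MS.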